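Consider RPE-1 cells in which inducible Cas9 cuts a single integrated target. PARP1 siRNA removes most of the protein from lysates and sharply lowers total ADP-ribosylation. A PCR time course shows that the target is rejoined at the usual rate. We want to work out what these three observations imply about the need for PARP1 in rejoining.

Let a cell contain N molecules, of which a fraction f survives knockdown. Blots estimate f, but a break needing n molecules can still be supplied when fN exceeds n. Since n may be tiny, depletion might merely slow arrival. Normal rejoining thus fits both dispensability and sufficient leftover enzyme.

We must therefore measure locally. Immunoprecipitate chromatin for PARP1 and ADP-ribose, amplifying beside the cut, from before induction through repair. Wherever control binding clearly exceeds background, calculate knockdown divided by control, using IgG-subtracted percent input. Unless occupancy and histone-normalized modification stay suppressed throughout, the requirement remains unresolved.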